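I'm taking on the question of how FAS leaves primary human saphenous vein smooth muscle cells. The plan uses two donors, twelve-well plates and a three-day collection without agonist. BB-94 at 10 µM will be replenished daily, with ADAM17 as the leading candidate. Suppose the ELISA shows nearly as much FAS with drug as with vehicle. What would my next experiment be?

I would have a negative result from a blocker, with no independent evidence that it blocked this particular reaction for this long. Such a result looks the same whether the target is uninvolved or simply still working. Trying a similar compound leaves that ambiguity in place.

Here I could wrongly demote ADAM17, then feel confirmed when GM6001 failed as well. Both drugs, even in large daily doses, spare most constitutive FAS shedding in human vascular smooth muscle, although much of it requires ADAM17. The discrepancy is unexplained, so I can't count on fixing it by changing the dosing.

The next experiment must be lasting depletion of the protein. I'll introduce two separate lentiviral ADAM17 shRNAs, select at about 1.2 µg/ml puromycin, adjusted by kill curve, and verify loss before and after collection. The fractional reduction is 1 − (knockdown ÷ non-targeting control), using FAS per cell. I'll also ask whether TIMP-3 overexpression, at a nonlethal level, inhibits where TIMP-1 and TIMP-2 don't. I'll drop ADAM17 only if strong depletion leaves shedding unchanged, with a confidence interval excluding a meaningful fall.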